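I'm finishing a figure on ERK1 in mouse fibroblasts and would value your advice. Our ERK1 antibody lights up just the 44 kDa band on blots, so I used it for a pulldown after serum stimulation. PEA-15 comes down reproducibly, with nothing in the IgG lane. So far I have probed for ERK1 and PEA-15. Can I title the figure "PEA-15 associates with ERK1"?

A pulldown contains the partners of everything the antibody binds in native lysate, and that can include ERK2 however clean your denaturing blot looks. IgG does not test for this. Probe your input, IgG and IP lanes for ERK2 too, then repeat the experiment unchanged in ERK1-knockout fibroblasts. Keep your title if ERK2 and PEA-15 are present in the knockout input but missing from its pulldown. If both still come down above IgG, call the isoform unresolved until you have repeated the work with an antibody validated by knockout IP.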